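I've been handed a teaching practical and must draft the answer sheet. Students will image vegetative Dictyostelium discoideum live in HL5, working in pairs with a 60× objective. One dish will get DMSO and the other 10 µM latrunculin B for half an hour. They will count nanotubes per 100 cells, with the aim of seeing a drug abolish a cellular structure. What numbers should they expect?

The exercise assumes that taking away an ingredient takes away the thing built from it. In a living cell that is an uncertain step, because the remaining machinery may sustain the structure or even make more. A demonstration that works in one organism can thus run backwards in another.

Here the ingredient is F-actin, and the expectation comes from mammalian nanotubes, which latrunculin often suppresses. Dictyostelium goes the other way, something I couldn't have deduced from the drug's target. Students should expect roughly one tube per 100 cells in DMSO and around 25 in latrunculin B. Microtubules may be holding these up, though that isn't settled. With "none" on the answer sheet, I'd be marking down the best observers. Nor would 5 µM latrunculin A rescue the exercise, as tubes form in that too.

To show tubes being abolished, I need 50 µM cytochalasin D. I'll add one dish with that alone and one with both drugs, and bring all four to the same DMSO concentration. The drugs will stay in during imaging at 22 °C. Because untreated tubes are so scarce, the persuasive comparison will be latrunculin alone against the combination. The class can pool counts to reach about 1,000 cells per condition, and the sheet will predict many tubes with latrunculin alone and essentially none in either cytochalasin dish.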